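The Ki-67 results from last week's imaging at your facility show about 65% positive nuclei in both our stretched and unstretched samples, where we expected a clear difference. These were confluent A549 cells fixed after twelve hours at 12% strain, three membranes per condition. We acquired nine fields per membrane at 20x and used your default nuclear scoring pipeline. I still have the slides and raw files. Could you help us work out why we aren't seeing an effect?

The likeliest explanation is that Ki-67 can't resolve a change at twelve hours. It marks cycling cells broadly and lingers after they stop, and A549s often keep cycling at confluence, so 65% in both groups is plausible.

Our default threshold could also be counting dim nuclei as positive. Please send the raw files, plus a secondary-only control if available, so we can check segmentation and compare nuclear intensities per membrane against a blinded manual count. If the counts disagree or the distributions differ, rescoring may be enough.

Otherwise, repeat with a one hour, 10 µM EdU pulse ending at 12 and 24 hours, after a day in 0.5% serum if you expect an increase. Confirm that the membranes reach 12% strain and the cells stay attached.

If EdU is also flat, stretch-activated focal adhesion kinase (FAK) might be masking growth inhibition from junctions. That's uncertain in A549s, so check that phospho-FAK rises, then repeat both conditions with FAK inhibited before and throughout stretch.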